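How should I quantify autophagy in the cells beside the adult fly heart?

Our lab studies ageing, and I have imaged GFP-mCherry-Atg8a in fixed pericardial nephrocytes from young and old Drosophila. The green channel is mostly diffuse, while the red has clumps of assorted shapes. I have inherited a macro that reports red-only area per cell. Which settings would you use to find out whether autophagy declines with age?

Diffuse green with irregular red clumps in a nephrocyte resembles what happens in larval garland cells. Those highly degradative cells seem to consume the reporter before it can mark large vesicles, while freed mCherry may linger as aggregates. Your macro could be measuring those leftovers at any setting. In garland cells, the better index is whole-cell GFP, with less signal meaning more autophagy.

Findings differ among labs even there, and yours is another cell type, so establish the direction first. Image a neutral control, Tor RNAi and Atg5 RNAi with the same driver, temperature, UAS count and microscope settings. Proceed if Tor knockdown reduces GFP and Atg5 knockdown increases it.

Then draw around each cell in a consistent plane, take its mean GFP, and subtract background. Calculate one average per fly and divide by the mean for young flies. Old flies scoring above one would suggest reduced autophagy.

Age may also alter driver activity or cell size, so run plain GFP at both ages, and support any major conclusion with electron microscopy.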